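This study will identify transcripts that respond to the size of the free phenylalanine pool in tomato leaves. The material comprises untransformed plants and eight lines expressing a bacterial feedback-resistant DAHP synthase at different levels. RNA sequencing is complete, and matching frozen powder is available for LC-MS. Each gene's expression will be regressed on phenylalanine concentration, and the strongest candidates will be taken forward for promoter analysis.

The predictor must be measured without converting arogenate to phenylalanine. Ordinary water partitioning converts roughly half, so strongly expressing lines could read severalfold too high, and genes tracking arogenate would be credited to phenylalanine.

Powder will be extracted in cold 2:1 methanol:chloroform containing 25 µM norvaline and 10 µM ¹⁵N-arogenate. Each 175 µL of supernatant will receive 75 µL of chloroform and 135 µL of cold 1% 2-amino-2-methyl-1-propanol at pH 10. Freeze-dried upper phases will be kept alkaline by resuspension in 80% methanol with 1 mM NaOH.

Because arogenate also yields phenylalanine ions within the spectrometer, the compounds will be resolved by zwitterionic HILIC. Phenylalanine will be assigned by its standard's retention time, and the later peak of the same mass will represent arogenate.

The converted fraction, f, will be calculated as moles of ¹⁵N-phenylalanine at phenylalanine's retention time divided by moles of ¹⁵N-arogenate added, allowing for aliquots and recovery. We expect 0.05 or less. Residual false phenylalanine, approximately f times the recovery-corrected arogenate pool, will be subtracted before regression. Since the bias in tomato is uncertain, a subset will also be partitioned with water for comparison.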